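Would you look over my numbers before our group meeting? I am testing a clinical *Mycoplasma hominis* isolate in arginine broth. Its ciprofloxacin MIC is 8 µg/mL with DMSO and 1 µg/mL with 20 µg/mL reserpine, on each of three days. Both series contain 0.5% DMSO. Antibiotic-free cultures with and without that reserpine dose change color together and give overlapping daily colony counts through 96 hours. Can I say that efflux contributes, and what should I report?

These readings arise because growing *M. hominis* breaks down arginine and releases ammonia, which raises the pH and changes the indicator's color. The MIC is the lowest antibiotic concentration preventing that change when the growth control turns. If reserpine blocks export, more ciprofloxacin stays inside the cells and less is needed to stop them.

The comparison misleads when reserpine slows growth on its own. That happens in *M. hyopneumoniae* at 20 µg/mL, which is why work in that species starts at 5 µg/mL, a dose that can still expose very large macrolide shifts. Your antibiotic-free cultures, however, have the same timing and viable counts with and without reserpine. Your isolate tolerates 20 µg/mL, so keep that dose and analyze the results in the usual way.

1. Complete the routine plate checks. Uninoculated medium should be unchanged, the inoculum should be within your accepted range, and both series should have been read together.
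2. For each day, divide the MIC with DMSO by the MIC with reserpine. Yours is 8 divided by 1, an eightfold reduction.
3. Apply the conventional criterion of a reproducible reduction of fourfold or greater. You meet it on all three days.
4. Report both MICs, the ratio, the number of repeats, the reserpine and solvent concentrations, and the growth controls.
5. To describe the resistance more fully, sequence the quinolone resistance-determining regions of *gyrA*, *gyrB*, *parC* and *parE*. Target changes and efflux can occur in the same isolate.

You can tell the group that reserpine reproducibly lowers the ciprofloxacin MIC eightfold, supporting a contribution from efflux. Leave the transporter unnamed, because reserpine acts on several pump families. There is no need to repeat these plates at a lower dose.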